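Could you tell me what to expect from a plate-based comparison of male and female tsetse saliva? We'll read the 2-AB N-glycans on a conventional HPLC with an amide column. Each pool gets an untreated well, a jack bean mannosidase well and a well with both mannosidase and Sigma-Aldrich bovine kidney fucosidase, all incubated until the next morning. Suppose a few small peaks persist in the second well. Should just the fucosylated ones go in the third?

Add a well containing only β-N-acetylglucosaminidase, and save untreated glycans for mass spectrometry, because you should expect some fucose-free peaks to go too. Minor tsetse salivary glycans with a terminal GlcNAc partly withstand mannosidase, yet disappear overnight when that fucosidase is also present. Trace glucosaminidase in the preparation is the probable reason. The loss occurs during digestion, so your choice of chromatograph won't prevent it, and scoring every missing peak as fucosylated would inflate your totals.

For the extra well, use the Streptococcus pneumoniae enzyme in 10 μL of 50 mM sodium acetate, sealed, for 16 hours at 37°C. A peak present in the untreated well but missing here ends in GlcNAc. It might carry fucose as well, so work out its composition from the undigested mass, allowing 146 Da per fucose and 203 Da per GlcNAc.

Lots may differ. Check yours by incubating the pool with and without fucosidase alone under your plate conditions, where a 203 Da loss reveals the side activity. Then compare the sexes using only peaks whose compositions contain fucose.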